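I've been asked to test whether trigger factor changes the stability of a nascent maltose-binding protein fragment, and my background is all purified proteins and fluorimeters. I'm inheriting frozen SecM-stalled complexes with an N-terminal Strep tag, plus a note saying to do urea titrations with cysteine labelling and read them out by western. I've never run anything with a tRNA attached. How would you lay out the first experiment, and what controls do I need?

Start with one titration without trigger factor to establish the assay. First check the construct: MBP has no native cysteines, so it needs an engineered, buried one, with roughly 35 or more residues between the fragment and the stall site.

1. Thaw on ice and use about 1 pmol per lane in RNase-free HEPES, pH 7.4, with 100 mM potassium acetate and 12 mM magnesium acetate. Remove DTT, which consumes maleimide.
2. Equilibrate in eight fresh urea concentrations from 0 to 3 M (ribosomes dissociate above that) for an hour at 25 °C. Check a longer incubation agrees.
3. Label with 1 mM 5 kDa PEG-maleimide for a fixed time, initially five minutes, then quench with 20 mM DTT.
4. Run neutral Bis-Tris gels without boiling, since heat and alkali release the tRNA.
5. Blot for Strep and quantify the PEGylated fraction of peptidyl-tRNA, which runs roughly 20 kDa above free chain. Place boxes lane by lane, since peptidyl-tRNA can run faster after intermediate urea on low-pH gels, and possibly on yours.

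Include a no-PEG urea series, SDS-denatured sample for maximum labelling, and RNase A to identify the tRNA band. If digestion levels the series, any dip depends on the tRNA and should not be read as unfolding or proteolysis. A cysteine-free construct checks specificity.

Then repeat in triplicate with and without 5 µM trigger factor, ideally adding its ribosome-binding mutant (FRK/AAA). Pellet samples across the urea range to confirm that chain and chaperone stay bound. Trigger factor can shield cysteines without stabilising anything, so compare an exposed-cysteine construct and report midpoints as apparent.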